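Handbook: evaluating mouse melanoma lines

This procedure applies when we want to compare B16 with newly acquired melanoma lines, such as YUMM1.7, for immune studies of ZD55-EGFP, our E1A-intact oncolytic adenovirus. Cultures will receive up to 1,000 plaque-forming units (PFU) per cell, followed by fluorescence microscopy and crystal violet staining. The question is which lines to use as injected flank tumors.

Writing "uninfected, unsuitable" beside every dark, intact monolayer would misclassify B16. Even at the top dose it has essentially no EGFP or cell loss, and hexon is undetectable. The same cultures make E1A and increase surface MHC I and CD80, while injected flank tumors show a strong response driven by CD8 T cells.

1. Record the images and staining without rejecting anything, because these assays overlook some entry and contain no immune system.

2. Approve B16 for subcutaneous tumors injected with ZD55. The evidence covers that combination, so treat other melanomas as unknowns.

3. When you need viral gene expression in a dark newcomer, repeat the top dose and blot for E1A after 24 to 48 hours. Include unexposed cells to reveal background bands, an immediately washed and harvested sample to reveal input material, and exposed human A375 cells to confirm that the assay works.

4. Repeat any blot whose controls misbehave. Keep a line with new E1A under consideration, remembering that a few infected cells and many stalled infections can give the same band. When A375 alone has a band, pick another line for expression experiments. That result does not exclude trace entry or a response in animals.

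5. Make the actual selection with a small mouse pilot, since neither E1A nor MHC I nor CD80 has been validated as a predictor. Use immunocompetent animals with tumors near 80 mm³. Deliver 7.5 × 10^8 PFU in 50 μL intratumorally once daily for five days, with vehicle controls in parallel. We accept the animal cost for a direct answer, although the pilot does not locate the virus and has had no head-to-head test against other screens.

6. Compare growth of the injected tumors, since uninjected distant B16 tumors respond much less. Add each responding line to the approved list, regardless of its appearance under the microscope.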